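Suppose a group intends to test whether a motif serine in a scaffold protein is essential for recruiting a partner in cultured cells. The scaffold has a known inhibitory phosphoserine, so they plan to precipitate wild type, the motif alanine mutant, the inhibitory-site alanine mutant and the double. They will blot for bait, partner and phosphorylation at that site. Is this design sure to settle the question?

A partner band reflects how much bait was recovered, how well that bait can bind, and how much of it is inhibited. Dividing by bait removes the first factor. As a rough model, the remainder is B = A × R, where A is intrinsic binding and R is the share left by inhibitory phosphorylation.

A motif substitution can lower either term, so one mutant cannot separate them. Overexpressed GEF-H1 S399A in HEK293T cells loses IKKε at least partly through the second, as S886 phosphorylation rises. The scaffold might do likewise.

Making the inhibitory site unphosphorylatable fixes R at one. Thus B(double)/B(inhibitory-site mutant) estimates how much binding survives the motif change without that inhibition.

A ratio near one, with phosphorylation higher in the motif mutant than in wild type, points to regulation. Partial rescue leaves room for a contribution from the serine. Rescue without increased phosphorylation suggests compensation for another defect. No rescue leaves lost contact, misfolding and other regulatory sites unresolved, so an answer is not guaranteed.

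The group should proceed, and reject "essential" if any binding returns.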